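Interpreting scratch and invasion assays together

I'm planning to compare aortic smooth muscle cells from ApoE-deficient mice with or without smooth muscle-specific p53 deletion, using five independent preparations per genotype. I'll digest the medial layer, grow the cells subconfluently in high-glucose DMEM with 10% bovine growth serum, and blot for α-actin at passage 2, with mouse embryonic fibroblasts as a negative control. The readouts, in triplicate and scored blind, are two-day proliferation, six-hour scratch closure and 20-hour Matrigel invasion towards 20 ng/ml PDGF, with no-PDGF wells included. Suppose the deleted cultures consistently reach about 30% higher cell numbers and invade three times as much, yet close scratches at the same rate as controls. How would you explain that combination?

Your two motility assays ask different things of the cells. A six-hour scratch mostly measures crawling over an open surface, with little time for division. Matrigel invasion also requires them to sense PDGF, degrade or remodel matrix, and squeeze through pores. Those abilities can change while crawling speed stays the same.

I would first ask whether extra proliferation inflates the invasion count. A 30% advantage over two days corresponds to roughly 12% over 20 hours, assuming steady growth. Even the full 30% falls far short of threefold, so growth explains very little of it.

I would also consider stray fibroblasts or macrophages, since a bulk α-actin blot cannot exclude a minority population. To explain your result, however, they would have to be highly invasive and consistently enriched in one genotype across five independent preparations. You are digesting the medial layer and treating both genotypes alike, and macrophages expand poorly through passaging in this medium. Some fibroblasts may persist, but they should mainly add variation between preparations. Contamination is therefore an unlikely source of a consistent threefold difference.

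I would read the combination as p53 loss modestly increasing net growth and strongly increasing invasion, while leaving basic two-dimensional migration unchanged. The likeliest mechanism is greater matrix degradation, since p53 restrains podosome formation and associated metalloproteinase activity in smooth muscle cells. Stronger PDGF chemotaxis could contribute too, because the scratch has no gradient. Your no-PDGF wells will help here: a similar fold increase without PDGF suggests an intrinsic gain in invasiveness, whereas a difference only with PDGF suggests a heightened response to it. To pin down the mechanism, compare uncoated inserts and add a metalloproteinase inhibitor to the Matrigel assay. If degradation is responsible, the genotype gap should shrink in both.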